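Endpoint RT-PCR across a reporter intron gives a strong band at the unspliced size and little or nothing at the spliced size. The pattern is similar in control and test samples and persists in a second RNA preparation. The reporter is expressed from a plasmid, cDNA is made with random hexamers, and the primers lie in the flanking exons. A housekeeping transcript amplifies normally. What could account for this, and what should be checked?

The likeliest cause is plasmid DNA in the RNA, which gives exactly the unspliced product and can outcompete the cDNA. It would recur in a second preparation, and a normal housekeeping product doesn't exclude it.

Run the reporter PCR on a no-RT control and a water blank. A band in the no-RT sample alone indicates DNA carryover, while a band in water means contaminated reagents that need replacing. For carryover, treat the RNA with DNase in solution for 30 minutes at 37 °C, repeat if necessary, and clean it up. On-column digestion often leaves plasmid behind. Use about 25 to 28 cycles so that traces don't dominate.

If the band depends on RT, the reporter is probably poorly spliced in both samples, which can hide a real difference. This can happen with a weak intron chosen for a growth assay, since cells need less spliced product than a gel does. In that case, try an intermediate-strength intron that gives a clear spliced band in the control. Sequence the splice sites and branch point, and check the intron's orientation. Test an endogenous intron in the same cDNA, since normal splicing there points to the construct. Overexpression can also overwhelm splicing, so try a weaker promoter or lower copy number. Random hexamers capture nascent and antisense RNA too, so compare priming with oligo(dT) or a reporter-specific reverse primer.

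Finally, make sure the spliced product isn't small enough to be lost among primer dimers. A 2% gel and an intronless control will show this, and qPCR with an exon-junction primer can measure rare spliced RNA.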